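Anything added to living material to help measure it may also change it.

The stain SiR-actin is used to outline live cells. In HeLa cells it can produce surface bulges and actin clumps, probably by gripping and stabilising filaments, so the recorded shape belongs to a treated cell.

Pipettes are used to detect connections between neurons. In rat hippocampal slices they can find far fewer than optical methods do, possibly because spilled ATP and GTP quieten synapses. In neither case do controls given the same treatment reveal the problem.

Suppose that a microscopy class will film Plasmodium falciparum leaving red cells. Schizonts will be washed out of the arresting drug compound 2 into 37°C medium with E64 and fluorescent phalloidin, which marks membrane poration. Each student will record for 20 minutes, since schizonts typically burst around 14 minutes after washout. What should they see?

The expected timing is borrowed from cells that lack one active ingredient, and such an ingredient can shift even the events it permits.

| Role | Imaging | Slices | Egress |
|---|---|---|---|
| Aid | Stain | Pipette solution | E64 |
| Readout | Shape | Connections | Poration time |
| Error | Distorted | Too few | Possibly late |

Students may see few cells light up, and wrongly decide that the culture is unhealthy.

For unknown reasons, E64 can delay vacuole rupture and poration about twofold, besides blocking bursting. Findings vary among laboratories, so check beforehand with paired dishes. Teach the timing without E64, choosing the window from a 30-minute pilot, in which most ruptures should fall between 7 and 21 minutes. Keep E64 for a separate, longer demonstration that poration occurs.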